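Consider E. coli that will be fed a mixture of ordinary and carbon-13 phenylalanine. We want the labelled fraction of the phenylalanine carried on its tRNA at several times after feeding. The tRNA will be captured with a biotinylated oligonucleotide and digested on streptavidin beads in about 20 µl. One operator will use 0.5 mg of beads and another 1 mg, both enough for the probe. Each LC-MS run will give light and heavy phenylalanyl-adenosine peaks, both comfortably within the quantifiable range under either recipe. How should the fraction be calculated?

Let L and H be the amounts of light and heavy phenylalanine on the tRNA entering one tube. Only a fraction r is captured, released and recovered, and the instrument gives an area k per unit recovered. After summing each form's 2′ and 3′ isomers, the light area is krL and the heavy area is krH.

Bead mass enters through r. Doubling an already sufficient mass in such a small digest lowers signal by roughly 60%, an effect known for this tRNA on one magnetic bead product. Comparing absolute areas between the two operators would therefore confuse recovery with charging, and would call for matched bead and RNA amounts.

Here, however, both areas come from the same tube. Carbon isotopes leave the chemistry essentially unchanged, so whatever causes the loss, both forms share the same r. It follows that:

heavy area / (light area + heavy area) = krH / (krL + krH) = H / (L + H).

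Recovery cancels, and both peaks remain quantifiable. Let each operator keep their recipe, and calculate the ordinary area fraction at every time point.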